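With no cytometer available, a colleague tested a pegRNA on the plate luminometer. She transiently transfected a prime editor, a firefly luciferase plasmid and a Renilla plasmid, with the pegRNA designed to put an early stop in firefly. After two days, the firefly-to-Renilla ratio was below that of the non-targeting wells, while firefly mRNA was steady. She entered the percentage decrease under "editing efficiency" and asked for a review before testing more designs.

Most people would start with that same ratio, since Renilla corrects for uneven delivery. However, a nickase aimed at a reporter can lower protein output while leaving both the sequence and the transcript level unchanged. Non-targeting wells lack this effect, so her figure probably exaggerates editing despite the steady mRNA.

She should rerun the plate with added wells containing her pegRNA and Cas9 H840A nickase that has no reverse transcriptase, plus any second nicking guide she uses. At about 48 hours, she should read luminescence and collect DNA in parallel. The efficiency column should hold the fraction of aligned amplicon reads with precisely the intended edit, and indels should get a separate column.

If the non-targeting, nickase and editor ratios are N, K and P, the background is 1 − K/N. Its size for luciferase cannot be assumed from fluorescent reporters, so these wells are her check. The quantity 1 − P/K roughly estimates editing-associated loss, but it is unvalidated, and sequencing takes precedence if the two differ across replicates.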